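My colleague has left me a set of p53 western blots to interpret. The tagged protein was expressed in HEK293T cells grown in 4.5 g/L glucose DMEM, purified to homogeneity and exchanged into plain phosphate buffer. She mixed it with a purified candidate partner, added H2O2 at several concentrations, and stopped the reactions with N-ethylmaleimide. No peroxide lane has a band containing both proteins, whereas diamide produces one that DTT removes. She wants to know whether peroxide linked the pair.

High-glucose culture can mask p53 disulfides when peroxide is applied to living cells, most likely because their NADPH-driven systems keep reducing the bonds. Here, though, the oxidant met purified proteins in a tube. No metabolism or recycling enzymes remained, so the medium used for expression gives me no reason to regrow anything. I'll make the ordinary comparison of reduced and non-reduced lanes and tell her that diamide linked the pair, while peroxide did not detectably do so under these reaction conditions.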